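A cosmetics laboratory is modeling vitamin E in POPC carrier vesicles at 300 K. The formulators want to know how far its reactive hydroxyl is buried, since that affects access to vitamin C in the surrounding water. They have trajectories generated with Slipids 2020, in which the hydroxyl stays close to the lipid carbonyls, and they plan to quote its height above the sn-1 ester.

The zero of this depth scale is a group whose position depends on the parameter release. The reported height is h = |z(OH)| − |z(sn-1)|, with z measured from the midplane. For a fixed hydroxyl position, any error in the ester's position enters h in full.

Backbone torsions set that position and should leave sn-1 below sn-2. Hence D = |z(sn-2)| − |z(sn-1)| should be positive beyond its block-averaged error.

Those torsions also set the angles θ between nearby C–H bonds and the normal, which NMR probes through S = ⟨3cos²θ − 1⟩/2. A distorted chain attachment can therefore appear as poor sn-1 order, with differences above 0.02 within the C2 or C3 hydrogen pair. Lateral packing need not change, so area cannot certify the landmark.

Calculate D and per-hydrogen S in matched, vitamin-free bilayers using both releases. Expect 2020 to show level esters and false splitting despite better glycerol order, which favors the original. Because the expected offset is a structural argument and solute effects remain unverified, obtain h with each release.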